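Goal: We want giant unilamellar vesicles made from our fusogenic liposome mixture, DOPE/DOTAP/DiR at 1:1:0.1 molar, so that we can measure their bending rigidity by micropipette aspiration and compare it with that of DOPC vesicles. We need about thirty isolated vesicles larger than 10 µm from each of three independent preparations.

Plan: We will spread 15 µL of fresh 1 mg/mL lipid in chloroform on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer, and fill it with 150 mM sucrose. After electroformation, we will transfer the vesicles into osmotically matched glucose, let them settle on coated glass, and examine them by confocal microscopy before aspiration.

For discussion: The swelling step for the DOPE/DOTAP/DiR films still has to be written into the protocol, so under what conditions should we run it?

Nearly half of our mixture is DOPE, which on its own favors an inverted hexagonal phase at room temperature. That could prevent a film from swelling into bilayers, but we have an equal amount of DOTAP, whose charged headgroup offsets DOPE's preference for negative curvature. Does that leave enough margin once DiR is included? At nearly 5 mole percent, the dye is a structural component, so we cannot assume that the film behaves like DOPE/DOTAP alone. We also chose this mixture because it fuses readily, which suggests that its bilayers easily form connections. If they do so in the film, the layers may never separate into giant vesicles, however fluid they are.

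Warming strengthens DOPE's preference for inverted structures, while cooling favors flat bilayers. Both main lipids have oleoyl chains and should stay fluid just above freezing, so we can lower that risk at little cost beyond slower swelling.

We should therefore hold the chamber at about 3 to 4°C and swell for around three hours, starting from our DOPC field settings and stepping the amplitude upward in cold runs until we get enough vesicles above 10 µm. We should measure the temperature at the chamber itself. Since the membranes could change on warming, we should also do the confocal inspection at the aspiration temperature used for DOPC.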